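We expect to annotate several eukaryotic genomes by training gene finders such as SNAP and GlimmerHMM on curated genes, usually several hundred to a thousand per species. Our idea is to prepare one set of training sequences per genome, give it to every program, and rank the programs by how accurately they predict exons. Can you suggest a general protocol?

Use the same genes for every program, but let each have its own flank length, meaning the amount of DNA exported on either side of a gene. Otherwise your ranking may partly reflect whom the export happens to suit.

In Toxoplasma gondii, SNAP trained on 500 to 1,000 genes is up to about ten percentage points worse in exon sensitivity and specificity with 1,000-base flanks than with 250-base flanks. This can wipe out the advantage of a training set four times larger. The penalty is small with only 250 genes, and GlimmerHMM's exon scores change very little. For that species and 500 to 1,000 genes, simply give SNAP 250 bases and GlimmerHMM 1,000.

Those settings rest on one T. gondii chromosome. For other genomes, other programs or larger training sets, find the lengths this way:

1. Withhold a chromosome that carries curated genes, and draw three training samples from the remaining chromosomes.
2. Write out each sample three times, with 250, 500 and 1,000 bases per side, keeping the genes identical.
3. Repair incorrect coordinates and rejected genes. A defect present in every file can make the lengths look equivalent.
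4. Train every program on each file, which gives nine models per program.
5. Predict on the withheld chromosome and score inside its curated genes. An exon counts only when its start and end are both right.
6. Divide the correct exons by the real exons for sensitivity, and by the predicted exons for specificity. Don't substitute whole-gene accuracy, which can stay flat while exon accuracy drops.
7. For each program, compare the differences between lengths with the variation between samples.

A clear winner tells you which length to use, though not why it works. Take it when its margin exceeds the sample variation, retain your customary length otherwise, and then rank the programs at their chosen settings.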